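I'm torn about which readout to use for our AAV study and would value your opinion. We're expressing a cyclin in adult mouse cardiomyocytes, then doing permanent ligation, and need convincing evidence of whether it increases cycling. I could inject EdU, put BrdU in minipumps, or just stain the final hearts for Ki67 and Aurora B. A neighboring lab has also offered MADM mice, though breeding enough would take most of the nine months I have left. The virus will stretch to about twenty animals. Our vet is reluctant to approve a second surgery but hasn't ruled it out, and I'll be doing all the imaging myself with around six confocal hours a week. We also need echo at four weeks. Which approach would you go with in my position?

I'd use EdU injections, backed by ploidy measurements and Ki67 in the same hearts. Cumulative labeling catches rare events without a second surgery, and click detection is easy to combine with antibodies. Ki67 and Aurora B alone at four weeks could miss an earlier burst, while MADM would use up your remaining time.

1. Use two mice to confirm expression and staining, then randomize the rest between cyclin and a matched control virus. Allow three to four weeks before ligation. Expect about seven survivors per group, enough for a severalfold cycling increase but probably not a modest functional benefit.
2. Give EdU at 50 mg/kg intraperitoneally every other day from days 2 to 20. Myocyte DNA synthesis can peak as late as days 12 to 15, and your strain or the cyclin may shift that, so cover both sides. Each dose labels for only a few hours, so treat the result as a relative measure.
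3. Run echo at baseline, around day 3 to check that injuries are comparable, and at four weeks.
4. Fix and cryosection the hearts at several levels, first freezing an unfixed piece containing border zone. Take small intestine as your labeling control.
5. Stain for EdU, PCM1, WGA and DNA. PCM1 matters because labeled interstitial nuclei are easily mistaken for myocyte nuclei. Put Ki67 on adjacent sections.
6. Count blind, aiming for 3,000 to 5,000 myocyte nuclei each in border and remote zones, with the mouse as your statistical unit. Tile on a widefield microscope if available, saving confocal hours for confirming positives.

EdU demonstrates DNA synthesis, which in adult myocytes often ends in polyploidy or extra nuclei. Flow cytometry of PCM1-stained nuclei from the frozen piece can assess ploidy if enough are labeled, but a division claim also needs nucleation counts in dissociated cells and ideally total myocyte numbers.

If your vet allows a pump to go in during the ligation and stay until harvest, continuous BrdU is a good alternative that catches more events, at the cost of harsher staining. Save MADM for following up a positive result.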